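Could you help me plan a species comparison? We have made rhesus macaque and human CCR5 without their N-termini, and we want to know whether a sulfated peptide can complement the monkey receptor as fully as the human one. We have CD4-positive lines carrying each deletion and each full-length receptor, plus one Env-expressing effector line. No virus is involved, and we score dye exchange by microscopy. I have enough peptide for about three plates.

In these assays the peptide binds quickly, but the truncated receptor then appears to take hours to engage, and only while peptide is bound. Your cells therefore need a long, nonfusing incubation with peptide present from the outset. A last-minute dose forfeits that time, while starting at 37°C probably lets Env inactivate prematurely.

Use the first plate to find how warm each line can be without fusing, with peptide on the deletions. Human CCR5 suggests roughly 27°C for truncated and 18°C for full-length receptors. Avoid 18°C for deletions, which engage poorly there.

On the second, mix cells with 200 μM peptide, hold two hours at their respective temperatures, then incubate two hours at 37°C without washing. Run peptide-free deletions and full-length references alongside. Wells receiving saturating gp41 inhibitor just before warming should remain unmixed.

For each species, report 100 × (F with peptide − F without) / F full-length, where F is fused cells over fused cells plus unfused targets touching effectors. Report receptor densities too.

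Spend the third finding the hold length where rescue plateaus, because this timing comes from one Env and may differ for rhesus CCR5. You will be comparing best-case capacities.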